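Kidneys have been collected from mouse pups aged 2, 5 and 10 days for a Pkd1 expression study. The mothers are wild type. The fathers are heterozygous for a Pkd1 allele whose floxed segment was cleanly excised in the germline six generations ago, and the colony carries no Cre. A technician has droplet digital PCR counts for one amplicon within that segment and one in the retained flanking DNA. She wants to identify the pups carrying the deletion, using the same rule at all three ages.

**1. Does each age need its own estimate of deletion efficiency?**

No. That precaution matters when CreERT2 is activated by tamoxifen in the mother's milk. Measured kidney deletion can then fall steeply with age at dosing, to around 1% after the first week, and excised circles can make copy counts understate it. Such experiments need target measurements and a calibrated junction assay for each induction day.

Here the excision happened six generations ago. A carrier inherits the deleted allele at conception and has it throughout its body, whatever its age. No drug has to reach the kidney, and no excision takes place there to leave circles. Ordinary copy-number genotyping is appropriate.

**2. How should she call the genotypes?**

She should first check that the wells have adequate droplet counts and distinct clusters, and that the no-template control is clean. Using the software's Poisson-corrected concentrations, she divides the inside value by the outside value to obtain R for each pup. Known wild-type DNA supplies the reference ratio, R0.

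The number of intact copies per diploid genome is 2 × R/R0. A result near two identifies a wild-type pup, and a result near one identifies a carrier. DNA from a father makes a convenient carrier control. The expected normalized ratios are 1.0 and 0.5, so scatter of a few hundredths will not confuse them. Any intermediate result should be repeated from a fresh extraction to check for mixed samples or a poor reaction.

**3. Can she then proceed with the expression comparison?**

Yes. She can apply the same calls on days 2, 5 and 10, expecting about half the pups to be carriers. There is no need to pool wells for rare events or to correct for body weight. She should compare carriers with wild-type littermates at each age, sample several litters, and account for litter in the analysis.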